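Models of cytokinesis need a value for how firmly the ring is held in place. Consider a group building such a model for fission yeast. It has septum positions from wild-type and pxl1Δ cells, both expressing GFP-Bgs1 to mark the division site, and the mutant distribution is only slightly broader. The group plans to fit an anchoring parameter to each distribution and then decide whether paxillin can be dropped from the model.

The marker in these cells is a fusion to the enzyme that builds the primary septum, and it partly suppresses ring sliding in pxl1Δ. Wild-type rings stay centered with or without it. The fit will therefore absorb the rescue and probably assign too little anchoring to Pxl1, however well the curves match.

Obtain suitable inputs before fitting. Grow replicate cultures of both genotypes with and without GFP-Bgs1, keeping other markers identical, and stain them with Calcofluor White. Express each septum's offset as 100 × (L/2 − d)/L, where L is cell length and d is the distance to the closer tip. Fit the model to the untagged distributions. To measure the distortion, take the fraction of offsets above 10% and subtract the untagged mutant-minus-control difference from the tagged one. A negative result, judged with its confidence interval, indicates suppression. No standard correction is available, because the evidence rests on one construct.

Until those measurements exist, keep paxillin in the model and label its fitted contribution as a probable underestimate from the GFP-Bgs1 background.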